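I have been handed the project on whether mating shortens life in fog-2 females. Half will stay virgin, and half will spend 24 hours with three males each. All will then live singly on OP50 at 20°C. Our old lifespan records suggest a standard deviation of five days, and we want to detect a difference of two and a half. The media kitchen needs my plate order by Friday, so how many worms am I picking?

For 80% power at two-sided 5% significance, I need 16 × (5/2.5)² = 64 age-related deaths per group. My instinct is to add a few spares for virgins wandering up the wall, but that loss should be tiny. The real threat is vulval rupture, which can take over half of them. Mating nearly abolishes rupture, yet even one day supplies enough sperm to outlast reliable egg laying, so about half of my mated females may die of internal hatching.

I should therefore expect only 40–45% of either group to die of old age. That means 64/0.40 = 160 per group, plus extras for failed matings.

Experience differs between labs, so I will check these rates in a pilot followed until death, since ruptures can come late. I will define rupture now as intestine extruding through the vulva, log each loss by day and cause, and tabulate by group. Because each group loses a different half, I will report lifespan as conditional on escaping both events, then repeat the comparison counting them as deaths.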